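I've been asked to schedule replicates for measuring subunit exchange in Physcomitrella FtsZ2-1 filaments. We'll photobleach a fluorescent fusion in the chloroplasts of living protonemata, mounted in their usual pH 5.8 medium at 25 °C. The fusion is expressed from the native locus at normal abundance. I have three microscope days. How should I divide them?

Overexpression would be the first objection, but the protein is at its normal level. What makes me pause is a routine solution paired with a protein that's particular about its surroundings. If it clumps, replication only measures the artefact more precisely. Purified FtsZ2-1 and FtsZ1-2 aggregate at acidic or neutral pH and in higher salt, which is why they're assembled in sodium-free glycine at pH 10. Aggregates could look like filaments that never exchange subunits.

But that requires isolated protein exposed to the buffer. Mine stays inside living chloroplasts, where the cell controls the conditions, and never meets the mounting medium. I'll keep the usual medium and spend all three days on replication, with an independently grown culture each day. I'll bleach one chloroplast in each of about ten cells, and treat the culture as the replicate.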